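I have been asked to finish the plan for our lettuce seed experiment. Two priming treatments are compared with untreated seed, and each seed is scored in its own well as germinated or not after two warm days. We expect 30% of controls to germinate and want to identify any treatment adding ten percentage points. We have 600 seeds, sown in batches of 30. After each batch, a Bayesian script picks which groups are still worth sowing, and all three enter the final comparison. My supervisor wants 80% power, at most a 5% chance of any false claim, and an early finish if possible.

Above all, I must find out how many seeds to sow before any group can be dropped. A fixed total and an unchanged final comparison will not protect the error rate. The script can drop a treatment that looks convincingly good, leaving its lucky estimate uncorrected, or drop an unlucky control and flatter both treatments. That explanation is likely but untested, so I will inspect the simulated false claims for it.

First I need the rule written down. Each group gets a Beta(1 + germinated, 1 + failed) posterior. Each possible decision names the set of treatments beating control by ten points, and P is the highest posterior probability that any decision is correct. For each permitted set of continuing groups, I average the updated P over the next batch's beta-binomial outcomes and subtract the current P. The set with the largest gain continues, which minimises expected loss.

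Then I calibrate in order.

1. I simulate all 600 seeds as one stage. Both targets must be met, with type I error to spare, or I revise the size or margin.
2. I add dropping, keep the total fixed and set every group to 30%. I enlarge the first stage by 30 seeds at a time until at most 5% of runs make any false claim.
3. I check power with the improvement we hope for, saving every stage's gain and best decision in both scenarios.
4. Only now do I allow stopping when the gain is at most C/Q, the stage cost divided by the loss from a wrong decision. I replay the saved runs over a grid and take the largest value meeting both targets.
5. I validate on 5,000 fresh runs, giving a standard error of about 0.3 percentage points near 5%.

I will also simulate keeping every group, which may use fewer seeds unless one is far worse.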